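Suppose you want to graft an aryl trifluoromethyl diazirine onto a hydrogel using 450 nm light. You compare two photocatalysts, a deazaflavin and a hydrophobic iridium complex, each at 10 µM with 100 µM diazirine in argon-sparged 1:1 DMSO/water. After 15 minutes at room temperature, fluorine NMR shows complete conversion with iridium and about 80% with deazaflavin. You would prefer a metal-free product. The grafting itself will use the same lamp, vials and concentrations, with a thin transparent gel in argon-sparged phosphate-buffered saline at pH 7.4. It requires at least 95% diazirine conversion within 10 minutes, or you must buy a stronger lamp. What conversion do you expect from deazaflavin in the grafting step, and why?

If the decay is roughly first order, 80% conversion in 15 minutes corresponds to about 66% in 10. Reaching 95% would take nearly three times the rate. That seems to call for a stronger lamp, but the number comes from a mixture that is half DMSO, and the grafting happens in buffer.

The diazirine barely absorbs at 450 nm, so it has to collect energy from an excited catalyst, presumably the triplet, at contact distance. The DMSO mixture is about three times as viscous as water, so encounters should be more frequent in buffer, although I would only gain the full factor if transfer were diffusion limited. Water should also push the greasy aryl diazirine against the flat deazaflavin ring, whereas DMSO solvates them separately. And since excited deazaflavin is a strong oxidant, removing roughly seven molar sulfoxide removes a possible quencher. All three effects favour the buffer. The iridium result tells me little here, as that complex may not even stay dissolved.

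Could anything cancel the gain? Oxygen is excluded in both cases, and a thin transparent gel should cost little light or diffusion time. At pH 7.4 an ordinary deazaflavin ring remains neutral. Phosphate is hard to oxidise, and although chloride might quench somewhat, the buffer contains no good electron donor such as an amine. Water will capture much of the carbene, but that lowers grafting yield without lowering diazirine conversion. My main reservation is that 450 nm lies on the tail of the deazaflavin absorption, where a small solvent shift could cost photons.

On balance, I expect deazaflavin to run substantially faster in buffer and reach about 95% or better within 10 minutes, so I would keep the metal-free route and hold off on the lamp. I am fairly confident that 66% is too pessimistic, but only moderately confident of clearing the threshold, because the size of the gain is inferred. Before committing the gels, I would run one 10 minute irradiation in sparged buffer and measure the remaining diazirine by fluorine NMR.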